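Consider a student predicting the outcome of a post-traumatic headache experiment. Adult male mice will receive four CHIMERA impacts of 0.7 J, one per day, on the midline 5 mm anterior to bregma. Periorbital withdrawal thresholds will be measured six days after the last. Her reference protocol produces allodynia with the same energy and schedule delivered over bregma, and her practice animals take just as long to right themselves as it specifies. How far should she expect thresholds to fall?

She should predict thresholds near sham. Periorbital allodynia can depend on a few millimeters of placement, appearing after bregma impacts but barely, if at all, after anterior ones. Righting is delayed similarly at both positions because it reflects unconsciousness, which can occur without trigeminal sensitization. An effect size should therefore be borrowed only when the site also matches. To obtain allodynia, she should center the impact over bregma and verify contact with an inked piston. Evidence for this pattern is sparse, so she should pilot both sites alongside shams.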